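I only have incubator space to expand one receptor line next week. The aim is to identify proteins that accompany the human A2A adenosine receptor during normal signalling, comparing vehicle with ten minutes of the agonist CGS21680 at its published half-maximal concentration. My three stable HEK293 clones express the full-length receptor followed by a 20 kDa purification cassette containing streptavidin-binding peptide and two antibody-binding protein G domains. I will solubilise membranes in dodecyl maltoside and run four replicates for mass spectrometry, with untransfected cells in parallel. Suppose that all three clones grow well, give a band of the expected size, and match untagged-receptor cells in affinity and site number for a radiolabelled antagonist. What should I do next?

Matching antagonist affinity and site number would tell me that the clones make comparable amounts of receptor with a properly folded binding pocket. Does that mean it signals normally? An antagonist binds without needing G protein coupling, and binding to membranes can count receptors inside the cell as well as at the surface. None of the checks so far requires a response to agonist.

Could the cassette plausibly interfere? It adds 20 kDa to the cytoplasmic tail, on the side where Gs, kinases and trafficking partners bind. The A2A tail is long and flexible, so it may tolerate this, but impaired coupling or retention in the endoplasmic reticulum remains a real risk. CGS21680 is charged and crosses membranes poorly, so retained receptors would largely miss a ten-minute treatment. The purification could then yield a reproducible list of folding chaperones that looks convincing. Even with working receptors, the published half-maximal concentration may not apply, because potency depends on receptor number and coupling.

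Would dodecyl maltoside strip away partners? It may lose weak ones, but it is a mild, standard detergent for these receptors and treats both arms alike. That limits completeness without affecting which clone to choose.

What about background binding and chance hits? Untransfected cells will reveal proteins sticking to the resin, while anything binding the cassette constitutively should largely cancel between vehicle and agonist. Four replicates are reasonable for detecting substantial changes. Neither safeguard, however, would reveal a receptor that cannot signal.

Before expanding anything, I would run a small CGS21680 concentration-response assay for cyclic AMP at ten minutes in intact cells, comparing all three clones with the untagged-receptor and untransfected cells. I cannot say that the tag will cause trouble, but I am confident that binding alone cannot exclude it. Expand the clone closest to the untagged receptor in potency and maximum response, using its measured half-maximal concentration, and hold off if none responds comparably.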